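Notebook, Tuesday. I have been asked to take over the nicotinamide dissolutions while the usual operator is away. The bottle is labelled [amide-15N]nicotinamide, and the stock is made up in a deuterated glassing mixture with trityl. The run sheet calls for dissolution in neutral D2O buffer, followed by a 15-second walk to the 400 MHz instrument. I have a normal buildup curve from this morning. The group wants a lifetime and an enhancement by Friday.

Before I book the instrument, I should decide whether the run sheet needs changing. I remember that nicotinamide can lose virtually all its polarization between magnets at neutral pH, even in D2O. That happens when the label is on the ring nitrogen, where proton exchange is the suspected cause. For that material I would switch to ordinary water at pH 12–13.

My label is on the amide, though, so the vulnerable nitrogen is not the one I am observing. Amide 15N survives neutral transfer in D2O. Deuteration is useful here because it replaces the attached protons, which would otherwise relax the nitrogen efficiently. I will keep the run sheet as it stands.

First, I will make fresh D2O buffer and dry the dissolution line so that little ordinary water gets in. I will centre the acquisition on the amide region and calibrate the pulse on a labelled standard.

Next, I will let the buildup reach its plateau, dissolve, and time the walk. I will start acquiring as soon as the tube is seated, using 8° pulses spaced 2 s apart.

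An exponential fit to the integrals will give me T1obs. Since every pulse spends some magnetization, I will calculate the true lifetime from 1/T1 = 1/T1obs + ln(cos α)/TR, where α is the flip angle and TR is the spacing.

Finally, I will collect a fully relaxed thermal reference from the same tube. The enhancement is the first hyperpolarized integral divided by the reference integral, with both put on the same footing for gain, number of scans and sin α.

The evidence on transfer losses is thin, and labs do not all agree, so I will do a second dissolution with a few seconds of added delay. That will show how sensitive Friday's number is to my walking speed.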